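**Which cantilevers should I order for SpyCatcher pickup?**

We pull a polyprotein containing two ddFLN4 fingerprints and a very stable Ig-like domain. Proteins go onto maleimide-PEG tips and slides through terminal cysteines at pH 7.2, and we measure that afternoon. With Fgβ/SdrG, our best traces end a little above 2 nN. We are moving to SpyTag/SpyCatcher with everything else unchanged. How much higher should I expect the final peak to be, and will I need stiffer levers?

**Best answer**

Keep your levers and your deflection range. I would expect the highest final peaks to go down.

A tether fails at its weakest link, and yours includes two fresh maleimide-thiol adducts. These become stronger when the succinimide ring opens by hydrolysis, a reaction that pulling accelerates. With SdrG, the molecule on your tip gets stretched, released and stretched again, so your best traces probably come from anchors that have already opened. With SpyCatcher, a tether's first pull is also its last.

Here is how I would proceed.

1. Sketch the whole chain from slide to tip and note each adduct's history. In your protocol, neither end is deliberately hydrolyzed or pre-stretched, and either can cap the force.
2. Run a short pilot, expecting a ceiling below about 2 nN. There is no general figure for how far below.
3. If force is your priority, stay with Fgβ/SdrG. If you need covalent pickup, try removing maleimide from both ends, opening the rings in mildly alkaline buffer after conjugation, or stretching gently before the final pull. Test whichever you choose, bearing in mind that high pH can destabilize proteins.
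4. Analyze only single tethers showing both ddFLN4 fingerprints. Multiply retraction speed by the slope of force versus piezo displacement just before rupture to get the loading rate. Compare handles at the same rate using medians and upper percentiles, because a larger dataset tends to have a larger record value.
5. Measure the same construct with and without pre-hydrolysis. Stronger treated tethers support the ring explanation. Equal forces suggest that hydrolysis was incomplete or something else is breaking.
6. If your Ig-like domain never opens, claim only that it withstood the forces you actually applied.

The evidence here is limited and the mechanism is an inference, so let your pilot settle it.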